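A hasty reader of Hi-C data, which tally contacts between DNA regions, could decide that some cells carry an extra inactive X. I gather the surplus can appear with no extra chromosome, possibly because folding affects recovery of contacts within it. Counting only contacts between chromosomes largely removes it. A tally can reflect its object's condition as well as its amount.

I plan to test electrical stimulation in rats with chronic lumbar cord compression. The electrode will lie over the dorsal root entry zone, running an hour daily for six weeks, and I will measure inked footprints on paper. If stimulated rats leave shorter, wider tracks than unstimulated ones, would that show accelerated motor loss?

My treatment, too, might change a side property that the measure picks up, producing a difference with no change in the target. Tracks are my read counts, and sensitivity is my folding. If stimulating near sensory roots increases pain, I could mistake motor protection for injury.

Mice with compressed cords can walk worse while retaining more capacity, probably by guarding; my rats need their own check. I will take baseline and fortnightly von Frey and tail flick measurements beside the footprints, with shams. My cleaner count will be swim speed, since floating unloads the feet, backed by rotarod. That stays at the endpoint, because training could be rehabilitative. I will infer motor loss only if both agree with the tracks.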